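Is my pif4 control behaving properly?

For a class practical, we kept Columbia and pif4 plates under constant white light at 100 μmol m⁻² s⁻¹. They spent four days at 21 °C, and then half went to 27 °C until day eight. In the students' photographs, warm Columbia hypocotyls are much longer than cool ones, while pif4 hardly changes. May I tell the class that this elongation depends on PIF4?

Best answer: You may. That much constant light would be a concern if warming had begun at germination, because CRY1 then suppresses the response so much that even wild type looks nearly insensitive. Your seedlings had four cool days first, a schedule that supports vigorous elongation at 100, and your Columbia plates bear that out.

Keep the protocol. Have the students express each genotype's gain in mean length as a percentage of its 21 °C mean and tabulate the lengths alongside. A nearly flat pif4 response is exactly what this assay should give.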